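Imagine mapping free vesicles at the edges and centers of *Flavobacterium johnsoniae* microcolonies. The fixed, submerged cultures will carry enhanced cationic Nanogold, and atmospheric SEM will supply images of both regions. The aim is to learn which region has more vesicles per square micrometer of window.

After the gold, add the complete modified NCMIR counterstain: osmium with ferricyanide, thiocarbohydrazide, more osmium, uranyl acetate overnight, and lead citrate.

The reasoning starts from what gets counted, which is the number of vesicles near the window multiplied by the fraction discernible. Gold renders cells clearly but vesicles indistinctly, leaving that fraction unknown. A small count could therefore mean either scarcity or poor visibility. Counterstaining makes vesicles discernible, which you should confirm on a vesicle-rich strain prepared both ways before accepting low numbers. Hence, map both regions in counterstained cultures.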